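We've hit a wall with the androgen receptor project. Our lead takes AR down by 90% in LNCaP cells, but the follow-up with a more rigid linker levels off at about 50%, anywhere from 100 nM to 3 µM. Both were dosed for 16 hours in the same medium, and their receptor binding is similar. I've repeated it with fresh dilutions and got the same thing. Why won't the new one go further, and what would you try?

Most likely the rigid linker makes a less productive complex between AR and the ligase. Once binding saturates, slow degradation balances new AR synthesis, and more compound can't help. Similar receptor binding doesn't test this, and a flat response over 30-fold makes a simple hook effect unlikely.

I'd first compare both compounds at 300 nM over 2, 4, 8, 16 and 24 hours, adding cycloheximide and cycloheximide-only arms through eight hours.

- If the new compound is slower but goes deeper with synthesis blocked, beyond the effect of cycloheximide alone, turnover is the limit. Restore one or two rotatable bonds or move the attachment point. Ternary complex and ubiquitination assays can separate poor assembly from poor geometry.
- If AR drops quickly and then stalls even with cycloheximide, suspect a protected pool. Blot nuclear and cytoplasmic fractions and compare normal with charcoal-stripped serum, since androgen changes AR conformation and location. A different linker or AR ligand may reach that pool.
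- If AR falls and rebounds, suspect compound loss and redose at eight hours. Poor solubility can also cap exposure, so measure compound in centrifuged medium and add a polar group if it is low.

Adding the lead to the plateaued cells is a useful check, though you should wash out the new compound first because they compete. If a few linker variants also stall, return to the lead and rigidify one segment at a time, ranking by depth and speed of degradation.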